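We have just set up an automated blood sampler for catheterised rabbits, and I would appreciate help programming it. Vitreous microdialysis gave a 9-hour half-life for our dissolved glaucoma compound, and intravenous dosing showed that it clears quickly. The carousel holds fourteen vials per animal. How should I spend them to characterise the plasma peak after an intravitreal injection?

Cover both early and late times: 0.5, 1, 2, 3, 5, 8, 11, 14, 17, 20, 24, 28, 40 and 54 hours. Your probe sees drug disappear, but arrival in blood may lag, putting the peak beyond 10 hours. Labs disagree on this, so let your samples test it.

Beforehand, simulate direct entry and delayed entry through a pool B, with dB/dt = k1·A − k2·B. Here k1·A is vitreal outflow and k2·B supplies plasma. Vary k2 threefold around k1. Afterwards, estimate k2 from plasma, leaving your microdialysis and intravenous parameters unchanged.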